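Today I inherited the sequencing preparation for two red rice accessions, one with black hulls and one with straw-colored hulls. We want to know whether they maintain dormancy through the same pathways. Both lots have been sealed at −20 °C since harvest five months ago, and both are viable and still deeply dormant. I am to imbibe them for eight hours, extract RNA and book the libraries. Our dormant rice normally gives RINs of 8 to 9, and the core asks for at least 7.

Do I need different quality forecasts for these lots? I would if one had spent those five months afterripening somewhere warm and dry. Such seed can germinate completely yet score around two RIN units lower after imbibition, possibly through storage damage or transcript turnover as it heads toward germination. RNA quality would then be entangled with the comparison itself.

These lots, however, went straight into the freezer and stayed dormant. Neither has had the treatment that produces that gap, so I will expect our usual 8 to 9 for both and book standard libraries under the core's existing minimum. I have no reason to request an exception or to add a cold incubation as a degradation check.

I will imbibe the accessions together, balance them across extraction batches, and look at the first few traces before processing the rest. I will also keep spare frozen tissue. If a preparation comes back near 6, I will check for thawing during grinding or RNase contamination and extract it again. Once the samples pass, the ordinary differential expression analysis can go ahead.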